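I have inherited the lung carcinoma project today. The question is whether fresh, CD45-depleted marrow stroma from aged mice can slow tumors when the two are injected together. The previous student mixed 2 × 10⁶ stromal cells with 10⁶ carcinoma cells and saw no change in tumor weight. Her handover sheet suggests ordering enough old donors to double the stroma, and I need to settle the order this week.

Doubling could take me further from a working dose. Suppression by fresh stroma can be clear at one cell per ten tumor cells, faint at parity, and gone at two per tumor cell, exactly where she was. I will first drop to 10⁵ stromal cells and leave the tumor dose alone. Labs disagree about this effect, and my donors and tumor may behave differently, so I will check ratios of 0, 0.1, 1, and 2 side by side. Until then, her negative result applies only to her dose.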